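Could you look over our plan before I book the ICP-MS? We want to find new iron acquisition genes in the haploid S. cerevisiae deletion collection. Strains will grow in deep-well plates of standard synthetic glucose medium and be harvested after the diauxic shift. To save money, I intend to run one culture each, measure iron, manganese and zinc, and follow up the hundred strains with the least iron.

Add molybdenum and copper before you book. With nutrients plentiful, a strain lacking high-affinity iron uptake can show normal Fe, Cu, Co, Mn and Zn while its Mo rises, sometimes to about double. Your ranking could miss FET3 itself. The Mo-only profile has just one screen behind it, and uptake mutants can have low Fe or Cu elsewhere, so use all three signals.

1. Run a pilot with fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type. Confirm that your medium supplies enough molybdate to quantify in cells, and that Mo rises with your harvest time and washes. Look at their Fe and Cu too.

2. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied. Aim for four cultures per strain, because single cultures may lose about half your hits.

3. Normalize for biomass and plate, then compute Z = (strain value − reference median) / robust standard deviation. Keep anything with Mo above 3.5, or Fe or Cu below −3.5. Adjust these cutoffs using control recovery and the false discovery rate. Expect a few dozen Mo hits.

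4. Group those hits provisionally. High Mo, alone or with low Fe or Cu, points first to iron deficiency from faulty uptake, handling or copper supply, since Fet3 needs copper. The main alternative is mitochondrial dysfunction, especially when K and Mn are low. Low Mg, P and Co suggest a vacuolar ATPase defect.

5. Before considering molybdate or sulfate transporters, test growth under iron chelation and induction of the iron regulon. Ask whether extra iron or copper restores growth and normal Mo. Check glycerol growth with and without those supplements, and record spent-medium pH.

Treat the result as a candidate list. Some mitochondrial and general transcription mutants also raise Mo alone, and many iron-related deletions leave it unchanged.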